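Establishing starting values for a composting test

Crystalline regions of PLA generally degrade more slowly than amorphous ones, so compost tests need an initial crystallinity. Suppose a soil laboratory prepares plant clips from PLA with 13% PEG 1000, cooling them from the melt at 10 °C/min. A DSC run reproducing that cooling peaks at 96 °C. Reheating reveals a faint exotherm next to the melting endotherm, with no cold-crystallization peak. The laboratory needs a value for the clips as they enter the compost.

The 13% PEG is the decisive detail, because at this loading PLA can crystallize as α at temperatures where the pure polymer gives α′. The faint exotherm is compatible with that reading. Minor α′ can develop gradually during the analytical reheat and reorganize just before melting. The clips never undergo that reheat, so those extra crystals do not belong in their starting value.

Work from the cooling curve and assume α. Using the blend's liquid heat capacity as a baseline, accumulate the heat released from the melt downward and express it per gram of PLA actually present. Divide this quantity, H(T), by Δhα(T) = 45.7 + 0.74T − 0.0011T² (J/g, T in °C). The maximum ratio, Xα, is the starting crystallinity. Any reheating gain before conversion is separately given by [H(T) − XαΔhα(T)]/[Δhα(T) − 24.8].

Treating everything as α′ would make a clip that is 25% crystalline appear about 33% crystalline, distorting later comparisons with degradation rate. Low-temperature α has been verified only under narrow conditions, so report the assumption and calibration, and examine a spare clip by X-ray diffraction if possible.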